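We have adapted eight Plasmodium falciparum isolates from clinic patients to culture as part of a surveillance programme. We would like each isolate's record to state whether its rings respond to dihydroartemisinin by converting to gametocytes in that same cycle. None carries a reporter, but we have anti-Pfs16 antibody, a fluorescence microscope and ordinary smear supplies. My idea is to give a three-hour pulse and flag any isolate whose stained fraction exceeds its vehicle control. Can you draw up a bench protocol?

Flagging on staining alone could label an isolate as responsive when it makes no extra gametocytes. After rings receive dihydroartemisinin, Pfs16 positivity can climb without a matching rise in sexual development, and a vehicle control will not expose this. The evidence is narrow and may not hold for your isolates, so obtain both readouts and let morphology decide.

1. Establish a dose that most parasites of each isolate survive, using parallel cultures that are free to multiply. Heavy killing makes conversion rates unreliable.
2. On day 0, expose synchronised rings to drug or vehicle for three hours and wash them.
3. Set aside a staining aliquot from each arm. Use an egress inhibitor such as ML10 in that aliquot, and score Pfs16-positive cells among all parasites about 48 hours after invasion.
4. Maintain the rest in N-acetylglucosamine so that asexual parasites cannot multiply.
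5. On day 1, ahead of schizont rupture, determine total parasitaemia in every arm separately.
6. On day 4, roughly 96 hours after invasion, prepare Giemsa smears and count gametocytes per red cell. This is the decisive measurement, so admit only unmistakable shapes, such as D-shaped or elongated cells, and reject ambiguous round ones.
7. Work out percentage conversion as 100 × day-4 gametocytaemia / day-1 parasitaemia. Record gametocytaemia too, because parasite loss can lift the percentage by itself.
8. Take a later smear from both arms in case the drug slowed development. Gametocytes that it killed will still be missed, so note that limitation.
9. Across independent repeats, compare drug-to-vehicle ratios for staining and morphology.

Flag an isolate only when the gametocyte counts confirm an increase. Where staining alone rises, enter "marker positivity increased, conversion not demonstrated". A negative entry applies only to rings within the exposed cycle, and leaves other stages and the following cycle open.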